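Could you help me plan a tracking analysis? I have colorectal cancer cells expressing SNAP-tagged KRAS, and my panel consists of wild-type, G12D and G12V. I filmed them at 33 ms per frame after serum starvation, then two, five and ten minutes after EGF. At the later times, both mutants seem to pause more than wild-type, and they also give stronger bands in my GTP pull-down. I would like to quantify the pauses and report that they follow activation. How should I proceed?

Your reading is reasonable. Ranking by activity goes wrong when a panel includes an inactive mutant that clings to a slow activator, as S17N does with SOS1. You are comparing only wild-type and oncogenic KRAS, among which trapping broadly follows activation, so go ahead with the standard analysis.

1. Confirm that your movies contain fewer than one labeled molecule/µm², so that tracks can be linked reliably. Keep tracks lasting at least ten frames.
2. Score a pause when a molecule remains within a 50 nm radius for five frames or longer. Check that radius against your localization precision, then apply identical settings to every construct.
3. For each cell, divide trapped time by tracked time. Report event frequency and zone size too. Pause duration alone is unlikely to separate the variants well.
4. Use the starved wild-type movies as your low reference, and show each mutant's own value before EGF.
5. Compare the constructs at each time point without pooling. This will affect your result most. Wild-type can peak at around two minutes and be back at baseline by five, while G12D can rise more slowly. An average over the whole series could hide a real difference.
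6. If you want an immobile fraction, calculate each molecule's diffusion coefficient over 200 ms. Count those below the 95th percentile for the same dye fixed on glass, and report this separately from pausing.
7. Plot trapped fraction against GTP loading from pull-downs taken at the same times, showing the variation among independent experiments.

Agreement between trapping and activation is not equally good in every lab, and that last plot checks it for your cells. If the two rise together, report that the oncogenic variants show more transient immobilization, consistent with their greater activation. The relationship is broad, so a small gap between G12D and G12V would not establish that one is more active.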